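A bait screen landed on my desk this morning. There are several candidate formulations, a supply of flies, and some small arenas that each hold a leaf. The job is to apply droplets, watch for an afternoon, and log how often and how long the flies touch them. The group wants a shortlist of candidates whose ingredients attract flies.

What would a useless bait score? Probably well above water, since it would still be a visible, damp object, and flies can spend far longer at foodless agar than at water. My baseline has to capture that. Each candidate gets a partner droplet of plain agar, equal in volume and able to last the afternoon, with sides randomised. I also need agar-versus-water arenas to see what the blank does by itself. I'll keep the pairings separate in analysis, because interest in agar depends on its neighbour, and shortlist on each candidate's advantage over agar.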